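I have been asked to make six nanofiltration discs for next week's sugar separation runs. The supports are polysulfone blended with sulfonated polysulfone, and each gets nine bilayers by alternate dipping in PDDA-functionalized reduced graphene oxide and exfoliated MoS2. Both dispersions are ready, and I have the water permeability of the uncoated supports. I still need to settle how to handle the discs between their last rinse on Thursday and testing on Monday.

Ordinarily I would keep them wet throughout to avoid restacking, but a coating that has never dried can peel off this support in the jar. So I will give each rinsed disc 10 minutes at 60 °C before it goes into water. I must stop there, because dehydrating the support collapses its pores. With my nanosheet polycation, I can budget for about a fifth less permeability. The adhesion benefit has only been judged by eye, so I will soak a heated scrap beside an unheated one and watch for shedding.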